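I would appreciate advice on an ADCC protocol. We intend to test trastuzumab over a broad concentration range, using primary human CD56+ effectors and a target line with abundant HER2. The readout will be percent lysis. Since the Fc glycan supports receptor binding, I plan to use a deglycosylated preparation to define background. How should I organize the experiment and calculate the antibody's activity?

Define background with effectors and targets alone, and subtract that donor's value from every curve. A deglycosylated preparation can retain killing activity at high doses, and subtracting it then makes trastuzumab look too weak. This is established for one preparation with BT474 targets and cryopreserved healthy-donor cells, up to 1 µg/ml, so check your own combination.

Run both antibodies through your full range in about three donors. Include antibody-coated targets without effectors to see whether any lysis depends on the CD56+ cells.

Why killing persists is still an open question. One untested idea is that numerous feeble Fc-receptor contacts together activate the effector. Alternatively, a trace of antibody may have kept its glycan, in which case a purer lot might be silent. Your titration will reveal activity without explaining it, and the baseline is the same under either explanation.

Where the lot matches antibody-free wells in every donor while trastuzumab kills, use it as your negative control. Where its effector-dependent lysis exceeds them beyond replicate variation, report it as active and validate an alternative, such as F(ab')2 fragments.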